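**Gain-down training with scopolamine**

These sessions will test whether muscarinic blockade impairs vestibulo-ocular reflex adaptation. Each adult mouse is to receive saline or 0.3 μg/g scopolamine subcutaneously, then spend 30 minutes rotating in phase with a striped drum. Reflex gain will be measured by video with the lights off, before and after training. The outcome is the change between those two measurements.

1. Supplement pilocarpine drops with brimonidine 0.2%/timolol 0.5%. Pilocarpine alone is thought, from experience rather than formal testing, to leave pupils too dilated after scopolamine. The combination allows dark tracking at this dose.
2. Rehearse the whole session in a few treated mice, because drop timing is not standardized. Log pupil diameter, lost frames, alertness and temperature.
3. Compare saline gain with and without the addition on separate days, since it might affect the reflex. Adjust and repeat if gain, alertness or temperature falls.
4. Give both groups the same final regimen, so that only the injection differs.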